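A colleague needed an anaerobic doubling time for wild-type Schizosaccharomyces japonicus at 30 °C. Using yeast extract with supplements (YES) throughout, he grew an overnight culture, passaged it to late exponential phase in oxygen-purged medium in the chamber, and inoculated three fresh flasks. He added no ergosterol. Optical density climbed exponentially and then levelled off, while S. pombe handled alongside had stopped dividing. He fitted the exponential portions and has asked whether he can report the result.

The estimate can be reported as it stands. The medium that calls for caution in this work is Edinburgh Minimal Medium (EMM). It can support nearly aerobic growth rates without oxygen at 37 °C, but reports conflict and the reason is unresolved. Anyone depending on it should try it in their own chamber, at their working temperature, following an anaerobic EMM preculture.

These cultures were in YES from start to finish. That is a tested medium for anaerobic growth, so the doubt about EMM has no bearing here. Omitting ergosterol was also correct, because this species uses hopanoids in place of sterols.

The rest of his routine supports the straightforward reading. The passage in the chamber diluted lipids made in air, and the arrest of *S. pombe* argues against an oxygen leak.

He should keep the standard analysis. For each flask, divide ln(2) by the exponential slope of ln(optical density) against time, then give the mean and spread. Label the value as anaerobic growth in YES at 30 °C. No comparison of media is needed.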